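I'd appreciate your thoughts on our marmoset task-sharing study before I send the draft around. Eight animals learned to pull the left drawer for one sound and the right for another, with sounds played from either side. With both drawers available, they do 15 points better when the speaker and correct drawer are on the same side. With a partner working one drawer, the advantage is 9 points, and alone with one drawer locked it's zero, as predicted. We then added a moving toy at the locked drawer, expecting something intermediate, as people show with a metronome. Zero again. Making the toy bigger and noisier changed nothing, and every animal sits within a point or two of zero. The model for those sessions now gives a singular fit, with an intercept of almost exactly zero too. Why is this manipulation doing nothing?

My best bet is that the marmosets are pulling the one available drawer whichever sound plays. In a logistic model of accuracy, a zero intercept means 50% correct. Always pulling gives exactly that for both speaker sides, forcing a zero advantage and leaving no variation between animals, hence the singular fit. No toy could shift that.

Tabulate each animal's pull rate by sound and speaker side in every condition.

- If they pull for both sounds, they probably never learned to withhold, since two-drawer training called for a pull on every trial.
- If they rarely pull, they may be wary or unmotivated, so habituate them to the toy and check reward rates.
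- If they discriminate well, check the scoring against video. If you modeled difference scores, the intercept only restates the null, and ceiling accuracy could be hiding an effect that latencies would reveal.

Hold the draft until you have checked the alone condition too. Its predicted zero could be the same artifact, in which case the contrast with the partner's 9 points would not establish a social effect.

If they are always pulling, train go/no-go with a central speaker. Reward correct withholding, lengthening the wait from one second to the full response window, add a timeout of about five seconds for wrong pulls, and train to roughly 80% on both sounds over two sessions. Then rerun the alone, toy and partner conditions in counterbalanced order with identical reward rules, interleaving two-drawer refreshers and confirming that they still withhold. The advantage may now appear alone, meaning it needs no partner. That may not hold in every setup, so check it in yours. If you cannot rerun, report those controls as uninformative.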